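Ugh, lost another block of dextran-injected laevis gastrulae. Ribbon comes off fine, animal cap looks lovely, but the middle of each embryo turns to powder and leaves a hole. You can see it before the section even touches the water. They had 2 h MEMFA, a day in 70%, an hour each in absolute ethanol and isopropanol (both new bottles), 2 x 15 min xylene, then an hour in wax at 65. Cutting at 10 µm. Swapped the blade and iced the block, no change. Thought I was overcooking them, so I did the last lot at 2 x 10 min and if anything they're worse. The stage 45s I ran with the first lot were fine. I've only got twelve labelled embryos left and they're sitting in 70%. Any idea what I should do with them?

Leave the twelve in 70% for now, cold and dark, and test overnight xylene on unlabelled gastrulae. I think the middles are undercleared. A good outside with a powdery core, no better with less xylene, suggests that wax never reached the centre. Stage 45s are slimmer and have used most of their yolk, so they get away with it.

Clear for 12 to 16 hours at room temperature, keeping your alcohols and the hour in wax at 65°C. Despite xylene's reputation for making tissue brittle, yolky early embryos can cut better this way, perhaps because yolk is slow to release the alcohol that keeps wax out. The best time isn't established, so compare with a few on your old schedule. They should look evenly translucent before leaving xylene. If a core stays milky, go back to absolute. Going straight from 70% to absolute may leave water behind, so if centres still fail, use 30 minutes each in 85% and 95% ethanol and three 30 minute changes of absolute. After that, try three hour-long changes of wax at 58 to 60°C, or just above its melting point. Halving them with a razor blade beforehand helps every step, if your section plane allows it.

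Brittle yolk is the other possibility, though less likely. To check today, face a failed block and soak it in iced water for 20 to 30 minutes, wet rather than just chilled. If a hard, glassy centre now cuts, it was too dry, and cooler wax plus soaking is your fix. If it's chalky or goes mushy, it lacks wax. Any uncut embryos in those blocks are worth melting out, taking back through xylene to absolute and reprocessing, as fixable dextran should survive.

Once the spares cut well, run three or four labelled ones and check the signal before committing the rest. Biotin-dextran stays detectable after overnight xylene, but don't assume other labels will. If the spares still crumble, skip wax. Rehydrate, embed in 4% low-melting agarose and cut at 50 to 100 µm on a vibratome, or, for fluorescent dextran, simply halve them and image the cut faces on a confocal.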